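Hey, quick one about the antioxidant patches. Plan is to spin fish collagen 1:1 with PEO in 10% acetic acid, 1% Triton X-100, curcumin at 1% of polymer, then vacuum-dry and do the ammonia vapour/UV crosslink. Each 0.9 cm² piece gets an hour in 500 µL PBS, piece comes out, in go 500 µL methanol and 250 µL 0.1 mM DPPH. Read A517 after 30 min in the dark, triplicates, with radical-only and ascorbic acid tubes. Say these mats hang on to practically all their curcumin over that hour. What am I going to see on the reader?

I'll start with what is in the tube when the radical arrives. The piece has already come out, so DPPH only meets whatever leached into the PBS. There are 25 nmol of DPPH in 1.25 mL, or 20 µM, which should give an A517 of roughly 0.2 over 1 cm, and nearer 0.1 to 0.15 in a typical plate well.

Could a trace of curcumin still matter? If I guess a 1 mg piece, it holds about 10 µg, or 27 nmol. Releasing 1% would consume roughly 2% of the radical, assuming two DPPH per curcumin. Halving the signal would take something like a quarter of the load, which is far from your premise.

I also wonder about the rest of the mat, since PEO, Triton and some collagen will probably wash out. PEO and Triton are poor DPPH scavengers, and collagen has few of the residues that reduce it readily. At a fraction of a milligram per tube, I'd expect a small contribution at most.

Then there is haze, because methanol can precipitate leached protein or buffer salts, and even 0.02 absorbance units would matter against this small signal. Assuming the DPPH is in methanol, the mixture is 60% methanol with about 4 mM phosphate, so I'd expect the salts to stay dissolved. An extract blank without DPPH would reveal any protein haze.

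So I expect the patch tubes to stay pale purple and read about the same as a radical-only tube made with the same PBS and methanol, roughly 0.1 to 0.2 depending on path length, with scavenging near zero or a few percent. Ascorbic acid in excess will bleach to nearly colourless. That would mean little antioxidant was released in that hour, and it would leave open whether the curcumin inside the mat is still active.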